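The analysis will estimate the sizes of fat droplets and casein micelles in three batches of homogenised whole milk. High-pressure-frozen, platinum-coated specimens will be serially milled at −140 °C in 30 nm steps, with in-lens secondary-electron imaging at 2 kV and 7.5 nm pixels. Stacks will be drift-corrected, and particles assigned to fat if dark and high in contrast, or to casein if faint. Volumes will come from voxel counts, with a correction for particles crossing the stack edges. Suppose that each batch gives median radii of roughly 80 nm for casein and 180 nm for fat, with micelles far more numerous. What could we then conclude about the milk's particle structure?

High-pressure freezing should keep both particle types in place, without the lipid extraction or shrinkage of dehydration, so the main questions arise at imaging and counting.

Could a thin remnant of fat look faint and be counted as casein? It could at a droplet's last slice, but the in-lens signal comes mainly from near the surface, and your median droplet spans about twelve slices, against five for a micelle. Classified as whole objects, most have interior sections showing their true contrast. Inventing the casein population would require wholesale misclassification, which is unlikely. The numbers also fit milk's composition: roughly 10% hydrated casein and 4% fat by volume would give tens of micelles per droplet at these sizes.

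Some material does get left out. Particles below roughly 30–45 nm radius will be undercounted, and casein adsorbed onto droplets may not be counted separately. Missing small micelles raises their median, but only strengthens the size ordering and their numerical dominance.

You can conclude that this milk contains numerous smaller casein micelles and fewer, larger fat droplets, with median diameters of about 160 and 360 nm, consistently across batches. The median droplet has about eleven times the volume of the median micelle. Report these as number-weighted medians of resolved particles.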